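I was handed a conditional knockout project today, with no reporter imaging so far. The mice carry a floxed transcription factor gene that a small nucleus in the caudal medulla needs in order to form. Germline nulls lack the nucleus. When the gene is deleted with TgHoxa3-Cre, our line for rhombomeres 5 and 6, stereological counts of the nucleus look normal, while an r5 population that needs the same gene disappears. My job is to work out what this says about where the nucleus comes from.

A conditional mutation reaches only the cells whose lineage expressed Cre, so a spared nucleus has the same limits as an unlabeled one. TgHoxa3-Cre acts in r5 and rostral r6 and stops short of caudal r6. My nucleus could be born there and keep its gene. The missing r5 population cannot settle this, because it only tells me that deletion works in r5.

What I need most is the same deletion with MafB-Cre, which includes the whole of r6. I will collect before birth, since broader deletion in this region could kill newborns.

First, though, I will breed MafB-Cre, TgHoxa3-Cre and Egr2-Cre individually to a single nuclear reporter line. In matched embryos at specification, probably around E11.5, I will find the r5/r6 border from the second Egr2-Cre stripe and measure the caudal reach of the other two. Seeing signal next to the otic vesicle will not be enough. The evidence for the edge is thin, and our background or reporter could move it.

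Next I will stain for the nucleus's marker and calculate double-positive cells over all marker-positive cells, per animal and per driver. If all three lines label it, I will assign it to r5. If only Egr2-Cre fails, that means rostral r6. If only MafB-Cre succeeds, caudal r6 is likely, although that is an inference by subtraction. If MafB-Cre fails despite verified coverage, I can argue for another origin. Intermediate fractions could reflect several sources or mosaic recombination.

I must also look for Cre in the maturing neurons, because MafB is expressed in some differentiated neurons as well as microglia.

Finally I will compare the mutants made with each driver. Loss of the nucleus with MafB-Cre alone would corroborate caudal r6. For now, my summary will say that the nucleus survives deletion in r5 and rostral r6, and that caudal r6 has not been tested.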